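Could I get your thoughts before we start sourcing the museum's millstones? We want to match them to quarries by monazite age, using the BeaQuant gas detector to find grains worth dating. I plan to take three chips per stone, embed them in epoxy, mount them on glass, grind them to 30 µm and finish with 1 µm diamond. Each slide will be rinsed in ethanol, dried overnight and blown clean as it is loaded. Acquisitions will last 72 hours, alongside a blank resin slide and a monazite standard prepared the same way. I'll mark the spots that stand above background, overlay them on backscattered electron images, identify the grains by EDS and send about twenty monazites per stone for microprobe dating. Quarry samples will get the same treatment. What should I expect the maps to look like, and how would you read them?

Expect mostly empty alpha maps with scattered clusters, each somewhat wider than its source grain. As a rough estimate, an exposed monazite 100 µm across with several percent thorium should give tens to a hundred or so counts in 72 hours, while a 20 µm grain may give only a handful. Typical zircon will be much fainter for its size, and thorite or uraninite brighter. If betas are included, potassium feldspar and mica will add broad patches that could obscure weak spots.

Some activity can end up away from its parent grain. Radon can escape into the counting gas, but monazite retains nearly all of its own, so strong halos seem unlikely and should show on your standard. Polishing debris should be too fine and sparse after rinsing to mimic a good grain, and the blank covers the resin and glass. Retained water or ethanol could disturb the detector, but little should survive overnight drying in so thin a section. Weathering can move uranium and radium into iron oxides and cracks, giving streaks or spots with no monazite beneath them. Your EDS step will reject those.

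Brightness reflects grain size, exposure and thorium and uranium content, so it is no guide to age. Selection will favour large, thorium-rich grains and could miss a fine or thorium-poor generation, although treating the quarries identically keeps the comparison fair. Twenty grains should capture the main age populations, but a missing minor one means little, and quarries in rock of the same age may remain indistinguishable.

I would go ahead as planned. Read compact clusters as places to look, let the backscattered images and EDS decide what is monazite, and compare stones with quarries by their age distributions. A clear mismatch argues against a quarry, while a match keeps it as a candidate.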